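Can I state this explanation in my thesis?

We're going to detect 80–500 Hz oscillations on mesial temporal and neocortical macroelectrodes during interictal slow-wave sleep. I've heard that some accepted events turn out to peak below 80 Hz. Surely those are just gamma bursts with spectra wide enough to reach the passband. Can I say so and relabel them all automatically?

You can offer that as a possible explanation, but you can't assert it or relabel on its strength. The effect itself is solid: in recordings like yours, close to a fifth of pooled events have their unfiltered maximum under 80 Hz, even after steep filtering and removal of spikes. Why they get through is unsettled. Broad gamma bursts would do it, but so would a true ripple that trips the detector while stronger, slower activity dominates the spectrum. In that case, automatic relabeling would throw away real ripples.

Find each peak in the unfiltered Stockwell spectrum, taken at the top of the filtered trace's Hilbert envelope and searched from 60 to 500 Hz, after dealing with any 60 Hz hum. Then ask three things of each low event. Does the raw trace show several regular cycles longer than 12.5 ms? Does the peak withstand correction against neighboring baseline? Is a distinct peak above 80 Hz absent?

Write that these events "may reflect broad gamma bursts", and list as gamma only those that earn three yeses.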